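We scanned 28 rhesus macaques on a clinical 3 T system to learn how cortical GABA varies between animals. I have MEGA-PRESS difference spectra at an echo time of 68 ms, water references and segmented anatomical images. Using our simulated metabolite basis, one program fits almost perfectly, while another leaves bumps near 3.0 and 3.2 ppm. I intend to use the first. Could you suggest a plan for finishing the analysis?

In humans, roughly half the edited 3.0 ppm peak is macromolecular, and a separate feature sits at 3.2 ppm. Your basis describes neither, so that perfect fit may have widened GABA over both, blurring differences between animals.

Plot each program's average GABA component and baseline. Favour the one that neither covers 3.2 ppm nor lifts its baseline under 3.0 ppm, bumps notwithstanding. Water-referenced estimates without tissue correction should also rise with grey matter fraction, but 28 animals make that test weak. Transfer to macaques is uncertain, so let your plots decide.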